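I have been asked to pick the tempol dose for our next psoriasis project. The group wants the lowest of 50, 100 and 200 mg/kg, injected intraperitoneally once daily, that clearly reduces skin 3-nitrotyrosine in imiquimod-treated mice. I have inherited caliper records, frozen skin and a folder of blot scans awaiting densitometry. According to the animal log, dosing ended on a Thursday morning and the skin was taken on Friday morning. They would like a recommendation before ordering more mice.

Before I fit any curve, I need to ask what Friday's skin can tell me. Tempol pushes this signal down within 30 minutes, but a day later it has returned to the diseased level, even in mice whose inflammation is improving. These scans could give a flat curve across perfectly active doses, and I might wrongly recommend going higher.

So I need new tissue, taken half an hour after an injection. I will request a cohort covering the three doses, diseased vehicle controls and healthy mice. I will take caliper readings first, stagger the final injections, keep the time since cream equal, and freeze each sample straight after euthanasia.

For the blots, I will use 2% SDS lysates with protease inhibitors, about 50 µg per lane, and whole-lane intensity over GAPDH. Provided disease raises that ratio, I can compare each dose with vehicle.

Support for 30 minutes is thin, and lower doses may behave differently, so I will pilot early, intermediate and pre-dose collections first. My recommendation will specify the interval and weigh the thickness records separately.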